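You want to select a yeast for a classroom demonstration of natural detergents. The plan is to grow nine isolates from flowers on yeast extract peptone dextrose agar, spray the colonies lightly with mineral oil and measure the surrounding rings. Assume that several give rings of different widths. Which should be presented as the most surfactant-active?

**Possible problem.** Ring width may overlook activity in the colony itself. Among staphylococci on 1.5% tryptic soy agar, an S. aureus strain with a smaller halo than S. epidermidis can provide the more active extract. Whether yeasts behave similarly is uncertain, so use the paired assays below as a starting point.

**Procedure.**

1. Plate three independent cultures of each yeast in parallel, and measure oil halos on one set.
2. Harvest unsprayed colonies of the same age into 500 µL of sterile water. Vortex for 10 seconds and equalize the optical densities.
3. Deposit 20 µL of each suspension on Parafilm M and record its diameter one minute later. Larger diameters indicate stronger activity.
4. Confirm that a water control stays beaded and a 1% SDS control spreads. If every yeast drop resembles water, this preparation cannot rank them.
5. Order the yeasts once by halo and once by drop.

**Resolution.** Use the isolate that leads both assays if there is one. If the leaders differ beyond replicate variation, choose the winner of the assay the class will perform, and tell the students which test it won.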